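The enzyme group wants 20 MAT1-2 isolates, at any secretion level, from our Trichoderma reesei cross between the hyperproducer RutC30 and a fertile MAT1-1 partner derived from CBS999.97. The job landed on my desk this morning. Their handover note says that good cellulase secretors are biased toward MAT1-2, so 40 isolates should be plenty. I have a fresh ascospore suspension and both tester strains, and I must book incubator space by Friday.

What does that bias actually tell me? It says that MAT1-2 is commoner among good secretors than among poor ones. It says nothing about whether MAT1-2 reaches half of the population, and it can be a minority even in the best group.

The number I need is its frequency among all viable progeny. RutC30 carries mutations and rearrangements that may kill some meiotic products, and for this pairing the sensible expectation is roughly one MAT1-2 in four. Forty random isolates would leave me about ten short.

That expectation rests on little evidence, so I will first type 80 isolates with both testers, taking every germling from the plates I use and ignoring secretion. That gives me p. Then I will find the smallest n satisfying np − 1.645√(np(1−p)) ≥ 19.5, for about 95% assurance of getting 20. At p = 0.25 the total is 108. I will repeat the calculation with the pilot's lower confidence limit; if that were 0.20, I would need 136.

For now I will book space for 136 cultures plus purification losses, and freeze the spare ascospores.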